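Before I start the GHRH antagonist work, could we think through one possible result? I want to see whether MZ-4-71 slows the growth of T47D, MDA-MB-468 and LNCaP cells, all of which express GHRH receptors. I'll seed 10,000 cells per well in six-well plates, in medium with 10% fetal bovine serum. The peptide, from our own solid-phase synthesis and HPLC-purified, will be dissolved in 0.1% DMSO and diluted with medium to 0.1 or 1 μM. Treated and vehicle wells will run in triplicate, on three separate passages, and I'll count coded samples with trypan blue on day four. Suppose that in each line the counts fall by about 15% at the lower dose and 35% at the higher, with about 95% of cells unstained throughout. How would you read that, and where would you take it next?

What do the treated wells receive besides the antagonist? With DMSO matched, I think first of trifluoroacetate, which usually accompanies HPLC-purified synthetic peptides and is absent from the vehicle. Several counterions per molecule would give only a few micromolar at the top dose. That cannot shift the pH of buffered medium and is far below the concentrations that usually inhibit tumour cells, so it is unlikely to explain a 35% fall in three lines. Counterions and water may make the true peptide dose somewhat lower, but that affects potency estimates rather than the direction.

Next I ask whether counting losses really cancel. LNCaP cells detach easily, and dead cells washed away never appear in a trypan blue count. Handling is shared, however, so the peptide would have to selectively remove a substantial fraction of cells in all three lines. That seems less likely than slower growth, and collecting the floating cells would check it.

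I would read this as modest, dose-dependent growth inhibition without overt toxicity. The 35% reduction amounts to about 0.6 fewer doublings over four days. It fits blockade of GHRH-supported growth, although receptor expression alone does not establish that mechanism. Next I would extend the dose range and test whether excess GHRH shifts the inhibition curve rightwards, including GHRH-only wells. I would then look for loss of the response after receptor knockdown, and use EdU and annexin V to distinguish slower division from apoptosis.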